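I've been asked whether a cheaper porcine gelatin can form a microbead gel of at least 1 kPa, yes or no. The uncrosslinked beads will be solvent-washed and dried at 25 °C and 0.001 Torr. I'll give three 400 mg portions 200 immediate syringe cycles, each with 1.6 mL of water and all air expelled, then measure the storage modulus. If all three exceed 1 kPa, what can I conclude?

Trapped air could inflate the stiffness, but it will have been expelled. More interesting is that a powder gets only minutes to wet and be worked, so any sluggishness left by drying can show up as weakness. High vacuum does slow the hydration of these beads, even without heat, and probably wastes their early shear. To avoid underrating them, one would air-dry for 24 hours at 25 °C and about 25% relative humidity, or soak them for an hour.

That delay may well occur here, but it pushes the modulus down. It could produce a misleading failure, whereas I'm asking about a pass. Beads that clear a minimum despite a slow start have still cleared it. I'll run the plan unchanged and, if all three pass, report that this gelatin can reach 1 kPa.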